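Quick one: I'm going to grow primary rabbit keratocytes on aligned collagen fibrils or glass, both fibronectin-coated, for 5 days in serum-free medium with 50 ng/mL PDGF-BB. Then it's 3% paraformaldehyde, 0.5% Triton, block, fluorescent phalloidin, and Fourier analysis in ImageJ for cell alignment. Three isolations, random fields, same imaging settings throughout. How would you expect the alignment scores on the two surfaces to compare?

The scores should be clearly higher on the aligned fibrils, with a peak in the orientation distribution along the fibril direction. On glass, expect a nearly flat distribution. If your index runs from 0 for random to 1 for perfectly parallel, glass should average near zero and the fibrils well above it in all three isolations.

The reason is contact guidance. PDGF-BB makes keratocytes elongate and extend long, narrow processes, and the fibrils steer those processes along one axis. A fibronectin coat is too thin to erase that topography. Cells on glass will elongate too, but they have no shared directional cue. Neighbors may line up in small patches by day 5, but those directions average out across random fields when scored against a fixed axis.

Phalloidin does label actin rather than the membrane, and these cells will have few stress fibers, so it is fair to ask whether it captures their orientation. To mislead you, it would have to miss much of each cell or highlight structures running across the long axis. Here, cortical actin outlines the cell body and runs along the processes, so the signal follows the cell's shape. Losing a few faint tips would barely shift a whole-field Fourier score, and the same stain is used on both surfaces. It is a good readout for this comparison, and the difference should be obvious even by eye.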